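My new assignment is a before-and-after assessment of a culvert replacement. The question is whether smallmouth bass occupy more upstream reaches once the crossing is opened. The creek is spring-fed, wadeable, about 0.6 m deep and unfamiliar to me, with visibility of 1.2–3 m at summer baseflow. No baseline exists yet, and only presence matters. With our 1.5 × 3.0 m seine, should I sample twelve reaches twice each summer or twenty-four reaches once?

A quick netting baseline could mark occupied reaches as empty, and bass caught there later would then look like colonists. Repeat visits help me estimate those misses, but both options use the weaker gear. In clear, spring-influenced wadeable streams, snorkeling typically detects smallmouth two to three times as often as a seine this small, though for young bass the methods can be about even in some regions.

So I'll snorkel in both periods, covering 100–200 m per reach in daytime and moving upstream at about 2 m per minute. Each visit starts with a horizontal Secchi reading.

I'm tempted to net the dimmer reaches instead, but seine detection drops there too. Snorkeling may remain better to about 1 m of visibility. Support for that is thin and this creek is new to me, so I'll seine after snorkeling at several reaches, particularly the murkiest. Since the baseline rests on absences, I'll first run both methods twice, alternating order, at ten likely bass reaches.

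My choice is twelve reaches visited twice, snorkeled whenever visibility exceeds 1 m, with an occupancy model to allow for misses.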